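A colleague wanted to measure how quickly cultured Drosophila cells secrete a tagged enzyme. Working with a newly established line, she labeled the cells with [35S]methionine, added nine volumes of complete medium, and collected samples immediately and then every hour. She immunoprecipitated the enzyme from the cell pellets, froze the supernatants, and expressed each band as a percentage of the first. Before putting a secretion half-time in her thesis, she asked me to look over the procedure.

Establish first that labeling really stopped when the medium went in. She should run a short chase with and without cycloheximide, taking samples at 0, 5, 10, 20 and 30 minutes and recovering the enzyme from both pellet and supernatant. Secretion only moves label between those fractions, so a sustained increase in their sum means that labeled enzyme is still being made. Her first band would then be too weak a reference, and secretion would seem slower than it is. Hourly pellets could give a convincing downward curve even so.

Such carryover occurs in some procyclic trypanosome lines, though the evidence is limited and does not show that fly cells share it. If her untreated total stays constant, her procedure stands.

If it grows, she should repeat the experiment with cycloheximide premixed into the warm chase medium, at the smallest dose that halts incorporation. Rescaling to the strongest band is less reliable, since some enzyme has already left by then. She can then fit the retained fraction to exp(−kt) and quote ln(2)/k, after comparing late slopes to see whether the drug itself changes secretion.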